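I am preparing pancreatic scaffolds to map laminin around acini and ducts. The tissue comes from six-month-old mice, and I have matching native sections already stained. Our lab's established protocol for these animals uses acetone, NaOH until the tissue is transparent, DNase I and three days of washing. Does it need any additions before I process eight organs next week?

Run your established protocol as it stands. The addition I would consider for other samples is a short crosslink with the carbodiimide EDC before cell removal. That is meant for embryonic or newborn pancreas, whose immature matrix can collapse once the cells are gone. It already matters less by two weeks after birth. Your mice are six months old, so their matrix is mature, and needless crosslinking could bind cell-surface proteins to the scaffold.

Take the fresh organs through acetone, then watch them in the NaOH and stop as soon as they are completely transparent. Digest with DNase I and finish your usual washes. Keep the samples moving, and rinse well between reagents.

Carry out the ordinary quality checks on the first organ. Stain for nuclei, cytoplasm and a membrane protein such as E-cadherin to confirm that the cells have been removed. Then compare the acinar and ductal outlines with your native sections, using the same imaging settings. If those checks pass, process the other seven and begin mapping.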